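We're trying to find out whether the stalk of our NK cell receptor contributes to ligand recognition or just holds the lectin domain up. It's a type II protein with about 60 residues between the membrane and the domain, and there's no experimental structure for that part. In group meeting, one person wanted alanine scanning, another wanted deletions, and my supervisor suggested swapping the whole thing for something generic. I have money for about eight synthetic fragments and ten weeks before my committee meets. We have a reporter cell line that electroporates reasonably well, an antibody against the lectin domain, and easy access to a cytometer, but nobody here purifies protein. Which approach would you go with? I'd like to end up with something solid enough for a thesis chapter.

I'd go with your supervisor's swap at several lengths, backed by a few deletions to test reach. Eight fragments won't cover a useful alanine scan.

Predict the stalk's structure first. Helices span about 1.5 Å per residue and extended chains 3.5 Å, so a flexible 60-residue replacement could fail by being too long. Shorter may suit a helical stalk, though not necessarily a disordered one.

Assuming you already have wild type, I'd make:

1. Four full replacements: Gly/Ser at roughly 5, 33 and 60 residues, and one stiffer and proline-rich, since floppiness alone could impair recognition.
2. Three consecutive 20-residue Gly/Ser replacements to locate any important segment.
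3. Two deletions by PCR, removing about 20 and 40 residues from the membrane end.

Save the eighth fragment for a follow-up. Retain stalk cysteines, which may hold a dimer together, and a few residues beside the domain. Note any glycosylation sites you remove.

Allow three weeks for cloning, four for assays and three for follow-up and writing. Titrate DNA to match surface staining, then measure reporter responses across a range of ligand-bearing cell numbers in three independent experiments. Include ligand-negative targets, plus plate-bound antibody to confirm each mutant can signal.

If any full swap works and deletions fail, the stalk is a spacer. If all fail and one block fails despite normal expression and signalling, its sequence probably matters. Staining with commercial ligand-Fc, if available, helps separate binding from cell contact geometry. If no full swap reaches the surface, spend the spare fragment on an unrelated type II receptor's stalk.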